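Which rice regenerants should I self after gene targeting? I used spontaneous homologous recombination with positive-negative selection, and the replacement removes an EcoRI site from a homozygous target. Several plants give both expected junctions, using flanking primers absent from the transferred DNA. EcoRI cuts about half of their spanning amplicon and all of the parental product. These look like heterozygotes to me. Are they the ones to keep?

Yes, keep those. Fully resistant plants get priority when a nuclease cuts the target in the plant and the donor can recreate the junction itself, because losing both sites then probably marks strong, early cutting. You induced no break, so resistance has no such activity to report, and replacement of one allele is the expected outcome. Self your half-cut plants and genotype about twelve offspring each to find homozygotes. As usual, check that the junctions segregate with the target, and confirm both ends by blotting and long-range PCR.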